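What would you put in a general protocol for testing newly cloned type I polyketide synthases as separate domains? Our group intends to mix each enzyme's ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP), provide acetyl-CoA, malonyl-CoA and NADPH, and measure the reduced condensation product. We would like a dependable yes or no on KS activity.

Make a comparison between native and *E. coli* ACP part of every first assay. Native ACP alone gives a false negative with dissected ApPKS, a duck synthase: it is loaded, yet product is undetectable until the bacterial carrier replaces it. That rescue is not an established rule for other synthases, so let each enzyme's products decide.

1. Match the amounts of carrier bearing the phosphopantetheine arm.
2. Demonstrate ACP loading and KS priming, meaning attachment of the starter group, by mass spectrometry or radiolabeling. For a failure here, try active AT first, or acylate unmodified ACP with acyl-CoA and Sfp transferase.
3. Assay both carriers, including KS-free and cerulenin-inhibited controls.
4. When only *E. coli* ACP succeeds, record a yes once replacing the KS catalytic cysteine with alanine eliminates product.
5. When both fail, withhold the no. Test KR on each acetoacetyl-ACP, then treat the KS fragment as suspect and move to the intact enzyme.
6. When native ACP succeeds, as it does in several synthases, record a yes and continue with it.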